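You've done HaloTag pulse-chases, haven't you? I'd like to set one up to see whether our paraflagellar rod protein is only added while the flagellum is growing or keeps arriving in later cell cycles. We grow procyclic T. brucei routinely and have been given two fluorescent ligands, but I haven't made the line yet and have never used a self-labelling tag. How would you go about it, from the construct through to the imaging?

I haven't done bench work myself, but I'd label existing protein with one colour, chase, then reveal newly made protein with the other. Tag the endogenous locus using a pPOT-style HaloTag construct and long-primer PCR, checking TrypTag for which termini work. Prefer N-terminal tagging, if tolerated, as it preserves the native 3′ UTR. C-terminal tagging can make a late protein arrive early despite normal localisation, possibly by replacing that UTR or disturbing interactions. Whether this affects rod proteins is uncertain, so compare both ends if you can, and otherwise report the timing as that of the fusion. Allow about a month to clone the line and check integration, growth and localisation.

Confirm that both ligands are cell permeable and spectrally distinct, and freeze small aliquots in dry DMSO. Titrate each in medium at 27 °C for 30 to 60 minutes, trying 100 nM to 1 µM for Janelia Fluor ligands or up to 5 µM for TMR. The crucial control is adding the second ligand immediately after washing out the first. It should give almost no signal, otherwise unlabelled old protein will look new.

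Pulse cells at about 5 million per ml, wash three times in warm medium and return them to culture. Change the medium again after 20 minutes to remove ligand leaking from cells. Sample at 0, 2, 4, 8, 12 and 24 hours, keeping them in log phase, and label each sample with the second ligand. Wash, settle onto slides, extract with 1% NP-40 in PEME for five minutes, fix and add DAPI. Keep some whole cells too, and include untagged and single-colour controls, with fixed exposures throughout.

Concentrate on cells with two flagella. Addition only during growth leaves flagella completed before the pulse free of the second colour, whereas continued arrival makes it accumulate in them. Identify these by full-length first colour, because after one cycle, roughly nine to twelve hours, some old flagella will have been built during the chase. Repeat with the colours swapped, and if saturation proves difficult, add a nonfluorescent Halo blocker after the pulse.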